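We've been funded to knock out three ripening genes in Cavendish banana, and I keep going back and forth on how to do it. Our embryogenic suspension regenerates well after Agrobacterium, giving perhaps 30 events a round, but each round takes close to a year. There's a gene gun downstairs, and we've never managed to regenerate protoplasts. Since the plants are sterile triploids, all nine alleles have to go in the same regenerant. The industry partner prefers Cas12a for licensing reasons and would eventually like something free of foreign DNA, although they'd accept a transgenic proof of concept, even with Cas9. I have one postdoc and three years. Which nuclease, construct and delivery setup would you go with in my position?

I'd use Agrobacterium with an intron-containing, temperature-tolerant LbCas12a (D156R), aiming for a transgenic proof of concept, and run Cas9 alongside it. Cas9 has the stronger banana record, and you can't afford a blank year.

1. Sequence all alleles and choose conserved sites in early or essential coding exons.
2. Spend about three months ranking four or five guides per gene by amplicon sequencing in protoplasts, which needn't regenerate for this.
3. Use the best two guides per gene. Drive Cas12a with maize ubiquitin and the guides with a second strong Pol II promoter, with hammerhead and HDV ribozymes around every crRNA. In rice, this can give more complete knockouts than a compact array with ribozymes only at its ends. The advantage varies and may not hold in banana, so compare both layouts in transformed suspension cells. For Cas9, use tRNA-spaced guides.
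4. Stagger transformations a few months apart, culture at about 28°C, and check editing in resistant embryos before committing to regeneration.
5. Deep sequence several leaves per plant to exclude chimeras and in-frame alleles. If alleles behave independently, 80% knockout each gives about four complete plants in 30, whereas 50% probably gives none.

You can't cross out the T-DNA, so pilot bombardment of Cas12a ribonucleoproteins in year two. Without selection, expect to screen hundreds of plants and possibly still miss all nine alleles. Scale up only if pilot editing is high.

Cryopreserve the suspension now, and plant out first-round lines promptly, including partial knockouts, because fruit takes about another year.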